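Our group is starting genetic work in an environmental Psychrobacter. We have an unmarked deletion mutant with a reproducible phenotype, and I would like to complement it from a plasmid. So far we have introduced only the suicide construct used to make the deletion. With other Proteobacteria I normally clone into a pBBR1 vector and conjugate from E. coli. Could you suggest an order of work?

Validate the replicon first and clone last. Your suicide construct never had to replicate, and pBBR1 sometimes cannot do so in Psychrobacter. In that event, no mating protocol will produce true transconjugants. Reports are mixed, including successful complementation with the plain vector, so your own mutant must settle it.

1. Request a mobilizable shuttle with a native Psychrobacter replicon and a marker you can select. Alternatively, add a native plasmid's replication gene, promoter and origin to your usual backbone. Steer clear of replicons resembling those already in your strain.
2. Conjugate the empty shuttle and empty pBBR1 into the mutant separately, and calculate transconjugants per recipient. If just the shuttle succeeds, replication is the likely obstacle.
3. Should both fail, confirm transfer into a permissive host, then look at selection, restriction and different replicons.
4. Restreak transconjugants and extract intact plasmid. Grow them without antibiotic for the duration of your assay, and count the proportion that keep resistance.
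5. Put your gene into a backbone that passes, keeping the empty-vector strain as your control.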